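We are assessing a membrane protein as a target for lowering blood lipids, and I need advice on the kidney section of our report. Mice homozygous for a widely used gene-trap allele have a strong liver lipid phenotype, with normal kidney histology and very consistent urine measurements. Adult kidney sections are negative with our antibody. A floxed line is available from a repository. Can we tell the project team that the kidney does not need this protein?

For now, say only that no kidney defect was detected with this allele. Transcripts can splice around a trap, and a supply too small for the liver might satisfy the kidney. Neither a strong liver phenotype nor consistent urine values excludes that.

Obtain the floxed line, provided recombination disrupts the coding sequence early, and cross males to Sox2-Cre females. Backcross deletion carriers for about five generations, removing Cre, then intercross. If viability is normal, 40 pups give about a 90% chance of at least six nulls and six wild types. Verify protein loss by western blot with a validated antibody.

The deciding step is to repeat your liver and kidney measurements in deletion and trap animals of matched age and background, keeping heterozygotes separate. Your trap may prove to be a true null, so also measure correctly spliced transcript and full-length protein in both organs.

Finally, check kidney expression across development by single-cell sequencing or whole-cell imaging of a tagged allele. Adult sections can miss transient or narrowly localized protein.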